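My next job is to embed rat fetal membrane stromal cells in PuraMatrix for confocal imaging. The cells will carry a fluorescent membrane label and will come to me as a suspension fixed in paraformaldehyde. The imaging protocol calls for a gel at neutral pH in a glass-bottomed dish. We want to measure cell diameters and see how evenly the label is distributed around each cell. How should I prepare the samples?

The peptide comes as an acidic solution, so I would ordinarily bring it to neutral with NaOH before adding the sample. That gives me a moment's pause, because with living rat fetal membrane stromal cells, gel treated this way increases death within ten minutes. If I were coating a heart with live cells, I would use unneutralized peptide at 0.8–1.0%, which keeps them alive for an hour and stays on the tissue.

These cells will already be fixed, though. They have no survival left to protect, and the gel only has to sit in a dish. I can neutralize first in the ordinary way.

1. I will wash the fixed cells in phosphate-buffered saline to remove the fixative, count them, and keep them shielded from light.
2. I will sonicate the peptide stock to make it easier to pipette, then spin it briefly to clear bubbles.
3. I will calculate the stock volume as final volume × target concentration ÷ stock concentration. For 100 µL at 0.5% from a 1% stock, that is 50 µL.
4. I will add dilute NaOH in small portions, mixing thoroughly and spotting traces onto pH paper until it reads about 7. I will record the volume added so that every dish gets the same treatment.
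5. I will suspend the cells in enough buffer to bring the total to 100 µL, and fold them gently into the peptide without introducing air.
6. I will transfer the mixture to the glass, let it settle, and carefully cover it with neutral buffer so that it cannot dry out.
7. I will collect image stacks at the same settings for all dishes, measuring diameter and label distribution at the widest plane of each cell.

The protocol suits these samples as written, so I will neutralize, embed and image.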